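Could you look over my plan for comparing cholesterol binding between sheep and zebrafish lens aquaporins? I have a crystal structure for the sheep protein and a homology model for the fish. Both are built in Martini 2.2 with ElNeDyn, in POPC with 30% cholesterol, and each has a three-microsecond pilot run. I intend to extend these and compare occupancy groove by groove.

Use the pilots to check side-chain orientations first. The elastic network preserves the backbone, but an aromatic ring can still swing outward and imitate a species difference. Longer runs need not cure that.

1. List the bulky residues bordering each groove in both proteins.
2. Define x as the distance from each residue's tip bead to a core backbone bead. Obtain x₀ from the mapped atomistic structure.
3. Flag residues that leave x₀ and remain exposed to lipid.
4. Test those against experimental structures and atomistic runs, since the fish model alone is weak evidence. Leave naturally mobile residues free.
5. For artificial flips, add V = ½k(x − x₀)². Begin with k ≈ RT/σ², using the atomistic standard deviation σ, and treat equivalent positions consistently across species.
6. Start again from the correct orientations, with restraints active until production ends.
7. Verify that x matches the reference and distant sites barely change. Present restrained and unrestrained occupancies together.

Evidence for such flips comes from one transporter family, so let these checks decide whether your aquaporins need any correction.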